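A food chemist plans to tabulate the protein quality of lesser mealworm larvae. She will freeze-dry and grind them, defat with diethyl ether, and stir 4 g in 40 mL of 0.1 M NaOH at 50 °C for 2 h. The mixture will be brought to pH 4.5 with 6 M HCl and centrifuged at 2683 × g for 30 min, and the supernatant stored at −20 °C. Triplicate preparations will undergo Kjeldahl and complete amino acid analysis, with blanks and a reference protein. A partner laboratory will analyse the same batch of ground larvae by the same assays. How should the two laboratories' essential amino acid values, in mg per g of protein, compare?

Expressing amino acids per gram of protein corrects for yield, but the laboratories will agree only if their samples contain similar mixtures of nitrogenous material. The comparison therefore depends on where the protein goes.

Warm alkali extracts selectively, leaving some cuticular protein behind, and can damage cysteine and lysine. However, 0.1 M NaOH at 50 °C should dissolve much of the larval protein with limited damage. These effects alone would probably shift the profile only modestly.

The acidification matters much more. A pH of 4.5 is near the solubility minimum of most of the extracted proteins, so they precipitate and join the insoluble residue during centrifugation. This is the usual way to collect a protein isolate as a pellet, yet here the supernatant is kept. It will hold a minority of the protein, consisting of acid-soluble species, along with peptides, free amino acids and other soluble nitrogen compounds. It should be relatively poor in hydrophobic essential residues, and Kjeldahl will count its non-protein nitrogen as protein, lowering the values further. Blanks and a reference protein can verify the assays without revealing this fractionation.

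The partner's values are also somewhat depressed, because chitin nitrogen counts as protein. That is roughly a tenth of whole-larva nitrogen or less, probably too little to match the distortion in the supernatant.

The two sets of values should therefore disagree, with the chemist's total essential amino acids probably substantially lower. Leucine, isoleucine, valine, phenylalanine and methionine are likely to fall, while histidine or lysine may hold up or rise. Her figures would describe only the acid-soluble fraction and could identify the wrong limiting amino acid. To tabulate larval protein quality, she should analyse the ground or defatted meal directly and agree a nitrogen conversion factor with the partner.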